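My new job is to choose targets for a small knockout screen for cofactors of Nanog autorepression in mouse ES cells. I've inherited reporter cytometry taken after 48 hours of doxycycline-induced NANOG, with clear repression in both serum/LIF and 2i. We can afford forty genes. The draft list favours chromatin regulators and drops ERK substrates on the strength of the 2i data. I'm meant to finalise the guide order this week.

Dropping those genes assumes that ERK was silent for two days, and I can't assume that of 2i. With CHIR99021 present, ERK phosphorylation resumes around eight hours after a feed despite 1 µM PD0325901, in uninduced cells too. I could be discarding the very pathway we're looking for.

The order should wait for a test in serum/LIF with PD0325901 alone, where suppression lasts and autorepression is expected to disappear. I'll give cells two passages in neither drug, each singly, and both. Each medium gets wells with and without doxycycline, an induction check and three biological replicates. My score will be 1 − (induced/uninduced), from background-subtracted medians.

Not every lab sees the same behaviour, so I also need phospho-ERK and total ERK blots spanning our 48 hours, especially late in each feeding interval.

If repression goes when ERK stays off, yet remains with both drugs, ERK substrates go back on the list, with Fgfr2 as a positive control. I'll only cut them on these grounds if repression survives verified suppression.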